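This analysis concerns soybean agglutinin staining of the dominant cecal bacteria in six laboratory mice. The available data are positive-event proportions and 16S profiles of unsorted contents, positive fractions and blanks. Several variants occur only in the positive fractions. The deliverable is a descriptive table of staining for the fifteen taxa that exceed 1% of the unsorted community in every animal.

The usual first move is to filter on input abundance and score what remains, and we will do exactly that.

For each of the fifteen taxa in each mouse, we will multiply the proportion of positive events by the taxon's share of the positive fraction, then divide by its share of the input. Shares will be calculated before other rows are removed, so that filtering does not inflate them. We will inspect the blanks, report means with individual mouse values, and plot scores against input abundance to check for dependence.

Such filtering causes trouble when the aim is to discover binding species. Organisms seen repeatedly only after sorting may bind specifically, whatever their source, and a discovery project would keep them unscored for testing in culture. Our table, however, is restricted to taxa above 1% in every animal. A variant undetected in the input cannot qualify, however well it binds, so no additional candidate list or culture work is planned.

The legend will state that the values estimate staining among dominant taxa and do not cover rarer organisms.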